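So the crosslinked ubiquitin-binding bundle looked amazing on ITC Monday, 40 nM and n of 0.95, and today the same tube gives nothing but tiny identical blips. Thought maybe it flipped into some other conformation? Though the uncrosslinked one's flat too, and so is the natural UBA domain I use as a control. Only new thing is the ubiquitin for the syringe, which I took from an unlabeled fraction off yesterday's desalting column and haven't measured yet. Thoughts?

My bet is that there's little or no ubiquitin in that fraction, and you've been injecting buffer. Three different proteins going flat together points to the syringe contents, and a conformational change in your bundle wouldn't explain the control. Tiny identical blips are just what matched buffer gives, whereas a fraction from the salt peak would usually give large dilution heats.

Measure that fraction and its neighbors before running anything else. Ubiquitin has one tyrosine and no tryptophan, so its extinction coefficient is only about 1,490 per molar per centimeter. That means 1 mg/mL reads about 0.17 at 280 nm and 200 µM about 0.30, and the peak is easy to miss on a trace. Blank against the column buffer and use a cuvette if you can. Also run the fractions and the column load on a 15% or Tricine gel, looking for a band near 8.6 kDa, which confirms identity as well. Keep every fraction until then, since the protein is probably a tube or two away.

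Once you've found it, pool it, concentrate with a 3 kDa cutoff, and match its buffer to the bundle's, ideally by dialyzing them together. Repeat Monday's conditions with fresh bundle in the cell, or use about 10 µM bundle and 100 µM ubiquitin, with a ubiquitin-into-buffer blank. Any leftover from Monday's ubiquitin would be the quickest positive control. The bundle is also a better test than the UBA domain, since many UBAs bind weakly enough to need millimolar titrant.

If the fraction does contain plenty of ubiquitin, check that the desalting buffer matches Monday's in composition and pH and that the run temperature was the same, because both can change the binding heat. Then check that the syringe is filling and delivering, and run the standard calcium into EDTA titration. If that fails, it's the instrument, and if it passes, make fresh ubiquitin. I wouldn't remake the bundle on today's evidence.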